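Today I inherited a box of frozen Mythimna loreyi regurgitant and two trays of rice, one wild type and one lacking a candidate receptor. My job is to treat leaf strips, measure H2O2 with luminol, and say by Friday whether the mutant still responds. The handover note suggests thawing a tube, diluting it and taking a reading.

Used crude, this regurgitant could make both genotypes look unresponsive, because it suppresses luminol's glow even at 1:500. Heating probably won't cure that, and more dilution weakens the stimulus too. I will therefore dialyze it tonight against cold water in 3.5 kDa tubing and keep what stays inside. Tomorrow, rested strips get that fraction at 1:100, adjusted for swelling, beside water controls. I will read them beforehand and at about one, three and five hours. That will tell me whether the mutant responds to the larger elicitors that remain.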